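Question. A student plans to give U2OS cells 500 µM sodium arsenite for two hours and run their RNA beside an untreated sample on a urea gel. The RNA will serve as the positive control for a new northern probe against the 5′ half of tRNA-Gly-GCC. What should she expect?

Model answer. A stressor with several actions can mislead when its effect is credited to just one. Arsenite's halves, for instance, survive the antioxidant N-acetylcysteine, so oxidation studies call for menadione (100 µM, two hours), whose halves do not. But that error needs a claim about cause, and she makes none. Any genuine halves will test a probe.

She should proceed, expecting a modest band beneath abundant intact tRNA, with roughly 1–2% cleaved. The yield is modest because arsenite frees RNases from their inhibitor RNH1 without detectably inhibiting the ligase RTCB. Peroxide does the reverse, and menadione does both. Results vary between laboratories, so she should confirm induction against her untreated lane.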